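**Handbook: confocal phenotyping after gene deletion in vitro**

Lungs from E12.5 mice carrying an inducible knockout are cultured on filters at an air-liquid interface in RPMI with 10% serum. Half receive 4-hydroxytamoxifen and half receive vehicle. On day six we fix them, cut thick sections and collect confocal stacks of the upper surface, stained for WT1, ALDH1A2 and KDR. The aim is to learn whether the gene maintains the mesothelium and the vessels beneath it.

A quick reading would blame the deletion for a broken outline or sparse vessels, although all three markers can misbehave in vehicle cultures too. Imaging the upper surface does not avoid this.

1. Examine independent day-six controls first, because they define normal. Expect no dependable WT1 or ALDH1A2 outline.
2. Stain freshly fixed E14.5 lung in parallel. Correct staining confined to that tissue implicates culture.
3. Keep only reproducible markers. Try EMCN for vessels, which can persist when KDR fails. ACTA2, TAGLN and POSTN are good candidates for neighboring tissue.
4. Unless controls validate the mesothelial markers, have scorers write "not assessable" and omit coverage, since gaps alone demonstrate neither damage nor a phenotype.
5. Address the mesothelial question in uncultured knockout lungs, or validate a lineage label or a shorter culture, so that the readout identifies the cells.
6. Score coded controls with the finished criteria, and revise any rule that calls them abnormal.

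These checks matter because the available evidence is slight and does not reveal whether mesothelial cells vanish or change identity.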